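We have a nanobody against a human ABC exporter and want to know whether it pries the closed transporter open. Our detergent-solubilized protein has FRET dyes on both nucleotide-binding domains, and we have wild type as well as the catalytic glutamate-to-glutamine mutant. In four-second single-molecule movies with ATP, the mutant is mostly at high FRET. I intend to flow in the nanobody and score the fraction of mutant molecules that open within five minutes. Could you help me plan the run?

First find out how long your starting state lasts without nanobody. Four-second movies show that closure is common, but the mutant can reverse closure and may hold no longer than wild type. With a half-minute lifetime, virtually every molecule would open within five minutes in buffer alone. Other transporters are trapped well by this mutation, and vanadate leaves some mostly open, so test both options.

1. Set up three chambers containing the mutant, wild type with 1 mM orthovanadate, and untrapped wild type. Vanadate requires hydrolysis, which is why it goes with wild type. Give each 5 mM Mg-ATP and saturating substrate, such as 10 µM for a submicromolar ligand. Keep each chamber's ligands in every solution you flow through it.

2. Start with a 10 to 20 minute incubation. This interval has not been validated, so image new fields until the high-FRET fraction is steady, and note that occupancy.

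3. Extend the recordings well beyond the untrapped closed dwell. Try 300 ms frames at low power, then cut exposure further until the dyes last five minutes. You may miss brief openings. These conditions derive from MRP1, which has one active ATPase site, so adjust them as needed.

4. Count and report molecules that never close, and omit them from the kinetics. They can exceed a third of a preparation.

5. Score reversible FRET drops as openings and irreversible signal loss as bleaching. For dwells ending either way, calculate 1/τ_closed = 1/τ_observed − k_bleach.

6. Pick a trap that supplies enough closed molecules and clearly outlasts untrapped wild type. Your background opening fraction will be 1 − exp(−300/τ_closed), with τ_closed in seconds. That is still one half at about 430 seconds, so you want considerably longer.

Then run nanobody and buffer-only injections side by side. If neither trap lasts, drop the five-minute score and compare corrected opening rates, estimating bleaching from closed segments censored at opening. Shorter closed dwells with nanobody would support your idea, whereas longer open periods alone would suggest that it hinders reclosure.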